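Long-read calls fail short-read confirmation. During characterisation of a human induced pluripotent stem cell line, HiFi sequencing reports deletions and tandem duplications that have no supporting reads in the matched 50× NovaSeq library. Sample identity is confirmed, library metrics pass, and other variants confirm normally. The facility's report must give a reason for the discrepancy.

Measure junction distinctiveness and error-free junction coverage together, on an accurate alternative allele. Absent support alone cannot show that repeat copies are identical, and most affected duplications have distinctive but poorly sequenced breakpoints.

1. Assemble each isolated variant from its own haplotype's long reads, including 2 kb flanks. Reject sequences with an unexpected variant size, residual variants or fewer than three closely matching spanning reads.
2. Extract all read-length windows that cross a breakpoint. Divide the number scoring better against the variant-edited reference than the unedited one by the total. This is expected support (ES).
3. Remap the NovaSeq reads to the alleles and count breakpoint crossings with no mismatch or indel. Do the same for confirmed variants as a baseline. Regional depth is no substitute, as noisy reads and other copies inflate it.
4. Classify deletions and duplications separately. Record ES below 0.3 as uninformative, and ES of at least 0.5 with under five clean reads as probable poor sequencing. Both faults can coexist. If both measures are high, inspect alignment and caller thresholds.

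Low counts do not distinguish dropout, base errors and mismapping.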